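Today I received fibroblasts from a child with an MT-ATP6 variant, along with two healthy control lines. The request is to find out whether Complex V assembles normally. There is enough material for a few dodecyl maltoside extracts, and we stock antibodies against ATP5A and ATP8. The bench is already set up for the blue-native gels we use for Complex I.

The variant lies in an Fo subunit, so free F1 is one of the very things I will be looking for. Coomassie G-250 can generate that same species from intact enzyme. Our Complex I setup could therefore give this child a false assembly defect, whichever detergent I tried. Mentioning the risk in my report would not make the band interpretable.

I will spend these extracts on high-resolution clear-native PAGE. After matching detergent-to-protein ratios, I will add glycerol and Ponceau S and load 5–10 µg on a 3–12% gel at 4°C. Coomassie stays out completely. Mixed micelles of 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer take over its charging role.

With the front kept on the gel, I can estimate assembly as ATP5A at about 610 kDa over total ATP5A, including F1 near 390 kDa, any 550 kDa species and free subunit. ATP8 will confirm the holoenzyme. The figure is semi-quantitative, and I will trust it only if both controls show little or no free F1.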